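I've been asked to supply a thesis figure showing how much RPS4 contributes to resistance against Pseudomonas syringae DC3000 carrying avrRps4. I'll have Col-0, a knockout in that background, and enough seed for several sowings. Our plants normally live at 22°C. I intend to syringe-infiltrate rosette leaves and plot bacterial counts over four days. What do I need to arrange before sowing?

Above all, I need plants grown and infected at 24°C, with a parallel set at 22°C. At our normal setting the knockout resists as well as Col-0, partly thanks to SNC1, so my figure would make RPS4 look useless. Two degrees higher, the knockout is fully susceptible while Col-0 still resists. I won't go to 28°C, where Col-0 fails too.

Not every lab gets the same result, and the shift isn't established across knockout alleles, so the paired sets are my check.

I'll use four-week-old plants under eight-hour days, with both chambers at 70% humidity and the same light level within 90–140 µmol photons/m²/s. Each genotype gets the avrRps4 strain and an empty-vector control at 5×10⁴ CFU/mL, with counts on days 0, 2 and 4. Subtracting the avrRps4 log count from the control's gives protection. For the second sowing, I'll swap chambers.

If the shift holds, I'll report wild-type protection minus knockout protection at 24°C as RPS4's contribution, and show both temperatures, labelled Col-0.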